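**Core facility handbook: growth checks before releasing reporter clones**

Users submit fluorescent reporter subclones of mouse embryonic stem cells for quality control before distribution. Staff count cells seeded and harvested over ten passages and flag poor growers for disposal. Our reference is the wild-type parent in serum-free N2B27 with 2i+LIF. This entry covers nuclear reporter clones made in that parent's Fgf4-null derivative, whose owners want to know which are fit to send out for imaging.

The Fgf4-null background matters here. Such cells can slow drastically during prolonged serum-free 2i+LIF culture, although MEK is inhibited anyway, so our standard check could condemn sound clones.

1. Keep these clones on fibronectin in 2i+LIF with 10% fetal bovine serum from receipt, because serum supports their long-term growth.
2. Run the untagged Fgf4-null line alongside them in that medium. It is the fairer reference, since serum may not restore wild-type rates.
3. Divide harvest by input to obtain F, and never split beyond 1:F, or cultures will become progressively sparser.
4. Plot the running total of log2(F) through all ten passages, because a decline can appear late.
5. Before rejecting a slow clone, grow sister wells with and without serum, alongside independent clones. Shared slowing without serum points to the medium. This check matters because the effect has been described in only one background.
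6. Tell recipients to maintain stocks in serum and withdraw it at least one day before imaging, since serum can mask signals the cells produce.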